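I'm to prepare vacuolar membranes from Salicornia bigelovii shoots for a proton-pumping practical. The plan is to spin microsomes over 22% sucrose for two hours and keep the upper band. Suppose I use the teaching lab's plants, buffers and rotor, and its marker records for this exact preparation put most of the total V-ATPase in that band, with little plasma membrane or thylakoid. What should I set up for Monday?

The usual cut above 22% sucrose has one weakness, which is that it discards any denser tonoplast. That matters on overnight sucrose gradients, where tonoplast from these shoots bands at an estimated 1.12 g/mL, or 26–31% sucrose. There I would run a continuous gradient and pool the V-ATPase peak. My preparation, however, already has marker records showing good recovery and little contamination with the same material and protocol. Those are the two things I need from a cut. I'll pour the 22% steps, spin for two hours and collect the upper band.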